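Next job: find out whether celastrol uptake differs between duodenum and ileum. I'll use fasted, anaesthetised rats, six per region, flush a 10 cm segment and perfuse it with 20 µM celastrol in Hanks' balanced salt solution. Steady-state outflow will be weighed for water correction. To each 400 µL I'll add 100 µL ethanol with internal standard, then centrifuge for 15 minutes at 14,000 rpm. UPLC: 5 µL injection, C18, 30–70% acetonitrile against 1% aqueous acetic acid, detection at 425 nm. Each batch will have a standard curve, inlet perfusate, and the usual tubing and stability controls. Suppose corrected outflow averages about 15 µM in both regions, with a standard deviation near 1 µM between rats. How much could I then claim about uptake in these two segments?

Your signal is a loss of 5 µM from 20 µM, so an artefact would need to be worth a micromolar or more to matter much. Gut-derived material could coelute with celastrol or the internal standard, but few such substances absorb at 425 nm. Bile pigments and haem do, yet they would have to persist after flushing and equilibration and also match a retention time on C18. Interference of that size is unlikely here.

The other possibility is that celastrol binds shed mucus or cells and is pelleted, since your preparation contains only 20% ethanol and the inlet sample has no such debris. However, steady-state effluent from a flushed segment should carry little solid material, and the ethanol weakens hydrophobic binding. My rough expectation is a loss of a few percent, well short of the 25% observed. If the outflow is visibly mucous, extracting an aliquot with several volumes of solvent would check this. Your tubing and stability controls already cover the main losses outside the animal.

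With those controls satisfactory, you could claim that both segments remove about 25% of the perfused celastrol over 10 cm, with no detectable regional difference under these conditions. Six rats per region and a standard deviation of 1 µM give a 95% interval for the difference of about ±1.3 µM, or ±6.5 percentage points of the incoming drug. That is about a quarter of the measured uptake, so you can exclude a large difference, such as twofold, but not one of 10–20%. Describe the result as net uptake from the lumen, which includes retention and metabolism in the wall and need not equal delivery to blood. Use your flow rate and each segment's measured dimensions if you convert it to effective permeability.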